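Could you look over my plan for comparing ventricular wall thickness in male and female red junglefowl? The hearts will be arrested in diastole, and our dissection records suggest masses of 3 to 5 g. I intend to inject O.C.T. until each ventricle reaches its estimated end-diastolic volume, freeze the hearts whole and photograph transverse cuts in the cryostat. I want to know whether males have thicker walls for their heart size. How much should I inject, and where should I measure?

Inject about a third of what you planned. Even one predicted stroke volume can rupture the right ventricular wall during freezing, probably because the watery medium expands as the thin muscle stiffens. You only need enough to outline the cavities.

Calculate stroke volume in millilitres as 0.175 × M^1.05, with heart mass M in grams, and put half into each ventricle. A 5 g heart gets about 0.47 mL per side.

This fraction rests on preliminary experience, so freeze and section a few spares first. Lower it if walls split, and look for leaks before raising it if cavities collapse. Use the same fraction for both sexes.

Align each heart on its long axis before freezing, then cut transversely in 500 micrometre steps, taking calibrated photographs on the holder. Use the last two consecutive sections toward the apex that show the muscular right atrioventricular valve. Excluding torn hearts, average ten measurements per free wall per section. Divide by 2 × √(A/π), where A is total section area, and report this as a comparative measure.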